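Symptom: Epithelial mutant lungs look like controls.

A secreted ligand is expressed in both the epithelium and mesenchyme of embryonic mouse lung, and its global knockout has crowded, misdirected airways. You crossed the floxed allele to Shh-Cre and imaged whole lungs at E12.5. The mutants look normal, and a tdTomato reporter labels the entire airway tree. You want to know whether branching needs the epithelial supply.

Likely cause to exclude: Some epithelial cells may still make the ligand and supply their neighbors. Early onset does not guarantee complete deletion, and tdTomato reports only its own locus.

Remedy:

1. Measure floxed exon loss in epithelium sorted during branching. If a fraction p of alleles is deleted, between max(0, 2p − 1) and p of cells are null. Consider flox/null embryos if loss is partial.
2. Repeat with an independent driver, such as Sox9-Cre, including Cre-only controls. A later driver can expose a defect that an early one misses entirely.
3. Score angles and normalized spacing of identified branches at several stages, emphasizing those formed after each driver starts. Report the fraction of embryos affected.
4. If the drivers disagree, compare efficiencies and domains. Sox9 is also expressed in cartilage precursors.

Results vary among labs, so check both drivers on your allele. Until near-complete loss is shown, write: "No branching defect was detected in Shh-Cre; flox/flox lungs at E12.5. Because deletion may be incomplete, an epithelial requirement is not excluded."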